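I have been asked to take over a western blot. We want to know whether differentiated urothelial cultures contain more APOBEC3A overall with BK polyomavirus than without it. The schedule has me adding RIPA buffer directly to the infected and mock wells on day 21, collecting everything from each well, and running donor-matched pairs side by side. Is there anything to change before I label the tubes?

What would make me miss induction? In ureter explants, it would be stopping at day 14, when viral protein is widespread and APOBEC3 hardly shows. It would also be counting only infected cells, since the day 21 signal lies mostly in antigen-negative neighbours of extruding cells.

Neither applies here. Differentiated cultures have raised APOBEC3A by my harvest day, and lysing the whole well collects the antigen-negative cells too. I only need a total. I'll keep the schedule, load equal protein, and compare each normalised band with its mock.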